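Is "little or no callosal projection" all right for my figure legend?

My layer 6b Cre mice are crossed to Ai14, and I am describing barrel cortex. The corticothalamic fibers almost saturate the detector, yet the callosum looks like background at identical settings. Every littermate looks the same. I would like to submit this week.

No. Ai14 can light up a dense tract and completely miss sparse axons, so your thalamic signal does not establish sensitivity in the callosum. Littermates share that limitation. Write "no callosal axons were detected, which does not rule out a contralateral projection."

To find out, inject a strong Cre-dependent GFP AAV unilaterally, including large injections, and wait three to four weeks. Check that green somata are reporter-positive layer 6b cells on that side. Then search serial sections of the opposite barrel cortex as well as the callosum, because branches sometimes appear without a traceable crossing.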